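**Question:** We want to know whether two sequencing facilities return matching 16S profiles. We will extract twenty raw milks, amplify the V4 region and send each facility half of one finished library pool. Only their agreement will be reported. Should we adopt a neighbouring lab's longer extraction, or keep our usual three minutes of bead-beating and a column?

**Best answer:** Many would worry about PCR variation, but your amplification is finished before the split.

More interesting is that your measurement begins by breaking into things, and contents that remain sealed away get missed. Immunologists meet this when surface staining overlooks TIM-3, a receptor that cultured T cells can hold internally. In milk, beating without prior enzyme digestion can reduce Staphylococcus and Streptococcus shares and Shannon diversity at normal yields, probably because some walls hold. Labs disagree on this, so anyone describing the milk itself should check it.

To create a disagreement between facilities, however, extraction would have to differ between the materials they receive. Yours come from one tube. Any shortfall is already fixed in the pool and is identical in both halves.

Keep your usual beads and column. Mix the pool well, divide it, and analyse both sets of reads with the same pipeline at equal depth.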